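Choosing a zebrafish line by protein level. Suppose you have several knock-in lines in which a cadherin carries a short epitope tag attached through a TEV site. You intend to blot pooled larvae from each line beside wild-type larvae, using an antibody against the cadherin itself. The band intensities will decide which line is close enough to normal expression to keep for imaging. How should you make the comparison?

Blot intensity can fall because a tag is attached, even when the protein is plentiful. This is established for one N-terminal insert on mouse GluA2, where cleavage turns a weak, smeared doublet into one band at wild-type level. Its cause is unclear, and your cadherin may or may not behave similarly.

Divide undenatured lysates from every line and wild type between TEV and vehicle. Blot them together, detect a retained epitope, confirm complete cleavage, and normalize whole band regions to loading. Rank lines by their cleaved values, and verify any remaining shortfall independently before discarding one.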